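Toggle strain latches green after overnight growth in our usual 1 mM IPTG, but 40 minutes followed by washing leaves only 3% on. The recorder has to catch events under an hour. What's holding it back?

Most likely, 1 mM IPTG is too little for a short pulse. A dose that works overnight can take hours to flip a toggle, so cells slide back after washing. More IPTG probably inactivates LacI sooner and more completely. Alternatively, 40 minutes is too short at any dose for the old repressor to dilute out and the opposing one to build up.

Pulse exponentially growing cells with 1, 2.5, 5, 10 and 20 mM for 20, 40, 80, 160 and 320 minutes, checking that growth holds up. Wash twice and score after several hours of outgrowth. A control lacking the opposing repressor should go dark, ruling out carryover.

If only duration matters, or your real events can't reach the dose needed, try faster growth in rich medium at 37°C, then a degradation tag on LacI or a stronger ribosome binding site for the opposing repressor. Recheck that both states hold afterward.

If it still takes over an hour, have the input drive a serine integrase such as Bxb1, which can finish recording after the signal ends.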